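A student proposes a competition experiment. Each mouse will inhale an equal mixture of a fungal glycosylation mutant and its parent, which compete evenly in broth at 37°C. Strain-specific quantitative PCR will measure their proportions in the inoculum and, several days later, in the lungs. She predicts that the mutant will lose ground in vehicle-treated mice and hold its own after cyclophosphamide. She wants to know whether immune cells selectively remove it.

**1. Most people would first compare the strain ratios between treatments and attribute any recovery to lost immunity. Why does that fall short?**

Sharing a mouse exposes both strains to one temperature, but they may tolerate it differently. Mice rise from about 36.5°C to almost 38°C nightly, and cyclophosphamide cools them by roughly 1°C. The *Histoplasma pmt2* mutant, normal at 37°C, barely grows on agar at 38°C. Its rescue by the drug in early mouse lung infection probably reflects cooling, although broad immunosuppression could be responsible. That is grounds for checking her mutant.

**2. What should she measure and calculate?**

The priority is growth at 36, 37 and 38°C, with the medium verified to ±0.2°C by calibrated probe. She should test parent, mutant and complemented strains by agar dilution spots and broth curves, since broth alone can understate a defect. At least three independent runs should give mutant-to-parent growth rate ratios, which allow for the parent's slowing. A decline with heat, corrected by complementation, shows heat sensitivity.

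She also needs day and night core temperatures from both groups, before and throughout infection. For each mouse, she should calculate log10(parent/mutant) in the lung, subtract the same quantity for the inoculum, and then average by treatment. A smaller average with drug shows rescue without identifying why.

**3. How should she decide what the rescue means?**

Unchanging relative growth and viability over the recorded temperatures would make cooling unlikely and her immune reading reasonable. She could then test a cell type by depletion, confirming removal and stable temperature. With a heat-sensitive mutant, it is worth trying to warm treated mice to control temperatures. Renewed loss of the mutant would favor cooling, while continued rescue would favor immunosuppression or another drug effect. Meanwhile, she should regard selective failure at 38°C as evidence that body heat is the probable handicap.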